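How much does a mutant's name tell me about what it lacks? I've been reading about the E. coli library knockout of yqhC, which encodes a gene activator. The deletion also takes away the start of the neighbouring target gene. The target's enzyme activity therefore seems wholly dependent on the activator, whatever the truth. Any change that removes two things can make the one on the label look indispensable.

Now for the protocol on my desk.

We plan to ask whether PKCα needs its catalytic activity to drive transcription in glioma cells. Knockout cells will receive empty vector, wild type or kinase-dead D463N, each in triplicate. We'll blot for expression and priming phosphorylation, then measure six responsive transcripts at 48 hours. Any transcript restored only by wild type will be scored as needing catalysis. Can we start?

Here too, everything hangs on one mutant's label. Catalysis corresponds to the activator, and the kinase's conformation-dependent functions to the damaged neighbour. If those go too, I'll credit phosphorylation with transcripts that never needed it. The bacterial problem shows up on a DNA map, but sequencing can't reveal this one, and neither can our blots.

D463N can be folded and primed yet act unlike wild type in cells, while D463H, just as inactive, mimics or exaggerates wild type. Their ATP binding is weakened over 1,000-fold and about 100-fold respectively, which may explain the difference. Results vary between labs, so I need to check in our line.

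Before starting, I'll add D463H, titrate ATP against all three purified proteins, and compare their turnover after 0, 4 and 24 hours of 500 nM PMA. Then we'll measure transcripts at matched protein levels. If either mutant restores one, it can be induced without PKCα catalysis, though an overshoot by D463H could mean a bypass.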